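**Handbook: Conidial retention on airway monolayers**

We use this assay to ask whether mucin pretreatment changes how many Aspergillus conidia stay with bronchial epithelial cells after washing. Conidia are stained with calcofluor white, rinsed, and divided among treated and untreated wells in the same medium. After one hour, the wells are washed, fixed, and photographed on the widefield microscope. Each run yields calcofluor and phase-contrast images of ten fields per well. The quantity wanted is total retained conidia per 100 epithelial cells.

Count the fluorescent conidia in the widefield images and compare the wells as usual.

Calcofluor becomes misleading when it is added after coculture and dim conidia are taken to be inside cells. Conidia exposed to epithelium can stain weakly while still outside, so cell-free controls exaggerate uptake. That question calls for confocal z-stacks with a host membrane label. Here, the conidia received their dye before meeting any cells, and it serves only to locate them.

1. Confirm that the starting suspension was evenly labeled by comparing fluorescence with phase contrast. Every conidium needs to be detectable for the total to be right.
2. Check that all wells received the same inoculum and washes. Washing removes many conidia, so uneven handling can resemble a treatment effect.
3. Use fields taken at preset positions, and check that the monolayer is intact. Choosing fields by eye favors crowded ones, and conidia can also stick to bare plastic.
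4. Code the images and apply one detection threshold throughout. This keeps expectations from influencing the comparison.
5. Count every labeled conidium associated with the monolayer, separating touching ones by eye where needed. Surface-bound and engulfed conidia both belong in this total, so their depth does not matter.
6. Count the epithelial cells in the same fields, and calculate 100 × conidia / cells for each well. This allows for differences in cell number.
7. Average the replicate wells, and compare treatments across independent experiments. Fields from one well share their handling and are not independent replicates.

Report the result as cell-associated conidia per 100 cells. The existing images are sufficient for that measurement.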